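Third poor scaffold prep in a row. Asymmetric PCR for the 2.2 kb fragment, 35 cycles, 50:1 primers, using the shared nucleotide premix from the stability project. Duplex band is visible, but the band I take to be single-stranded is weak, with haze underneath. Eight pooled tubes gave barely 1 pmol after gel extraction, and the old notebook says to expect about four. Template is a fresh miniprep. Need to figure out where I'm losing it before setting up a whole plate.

My first suspect is the premix. Coming from the stability project, it may contain alpha-thio dNTPs, which can slow extension and leave truncated strands. That would fit the weak band and haze, as would degraded nucleotides. Even a 50% thio mix usually gives at least half the normal yield, though, so thio alone may not explain a fourfold drop. I'll check its recipe and run a few tubes before committing to a plate.

1. I'll compare the premix with fresh standard dNTPs at 200 µM each, changing nothing else. If fresh wins, I'll switch. If I need thio scaffold for wireframes in serum, I'll start at 15 to 20%, extend for longer and check folding, which suffers before yield does.

2. If both are poor, I'll check that I'm using the notebook's polymerase, since proofreading enzymes often do badly here. Then I'll try 1 µM excess primer at 20:1, 50:1 and 100:1, with three minutes of extension. If the haze persists, I'll try 30 cycles and slightly warmer annealing.

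3. Extraction could be adding to the loss, though the band is already weak beforehand. I'll run equivalent fractions before and after cleanup. If recovery is well under half, I'll use smaller slices and warm elution buffer, or try electroelution.

To confirm the band, I'll treat a cleaned aliquot from the standard dNTP reaction with exonuclease I, which should remove ssDNA and spare the duplex. Thio linkages can block this enzyme.

I'll scale up once I'm near 0.5 pmol per tube. Failing that, I'll use lambda exonuclease on an ordinary PCR product with the unwanted strand phosphorylated.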